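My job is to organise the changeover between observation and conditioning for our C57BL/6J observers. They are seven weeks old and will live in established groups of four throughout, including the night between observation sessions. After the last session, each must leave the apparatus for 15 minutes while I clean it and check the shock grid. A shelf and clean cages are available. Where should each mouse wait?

A clean cage apiece is the obvious answer, but it puts a holding condition just ahead of a measurement, and living material can carry such conditions forward. Stem cells, for instance, can convert into blood vessel progenitors with different success depending on the medium they were kept in earlier. And these observers acquire fear less well when isolated from 24 hours before observation.

That loss involves living alone for a day beforehand and between sessions. Mine will have company through all of that time. A quarter of an hour alone after the final observation is part of the standard procedure, under which group-housed observers show strong learning. So I will put each mouse in its own clean cage, do the cleaning, and proceed to five tone-only trials and five pairings.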